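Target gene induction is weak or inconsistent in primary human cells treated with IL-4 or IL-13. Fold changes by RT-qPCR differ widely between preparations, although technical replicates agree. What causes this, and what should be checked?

The likeliest cause is variation in the cells, from donor, cell composition or culture state, often exaggerated by calculating fold change against a near-zero baseline. Agreement between technical replicates only shows that the measurement is precise.

Start with the raw Cq values. Targets such as CCL26 and ALOX15 can be barely detectable in untreated cells, and a baseline moving from 33 to 36 changes the fold induction eightfold. If treated ΔCq values agree across preparations, the problem is the denominator, so report ΔCq with each donor's conditions paired. Also confirm that two or three reference genes are stable with treatment and that no-RT controls are clean.

Next, check that the cells suit the cytokine and target. IL-13 needs IL-13Rα1, which resting T cells essentially lack, so differences in purity can alter the response. Good targets include CCL26 in epithelial cells and fibroblasts, MRC1 or CCL17 in macrophages, and FCER2 in B cells. Standardise passage, confluence, serum lot and recovery after thawing, and record viability and purity each time.

Then consider dose, timing and cytokine handling. A submaximal dose magnifies variation, so test 1, 10 and 50 ng/mL at about 4 and 24 h, with time-matched untreated controls. SOCS1 and CISH rise early, while many other targets need a day or more. Use human cytokines stored in single-use aliquots with 0.1% BSA, since adsorption and repeated thawing reduce activity.

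The quickest way to separate these causes is to run a good and a poor preparation together, with current and fresh cytokine, and measure pSTAT6 at 15 to 30 minutes as well as your targets later. Rescue by fresh cytokine implicates the stock. A response to IL-4 alone suggests limited IL-13Rα1, while failure with both in one preparation points to cell health or low IL-4Rα. Normal pSTAT6 directs attention first to target choice, timing or RNA quality.

If differences reproduce across independent preparations from the same donors, treat them as biological, and use at least five or six donors with paired statistics on ΔCq. Judge responsiveness on target induction even when pSTAT6 is normal, because donors vary in IL-13Rα1-LOR1a, a truncated receptor isoform that still triggers pSTAT6 but can dampen later transcription. This may explain some weak IL-13 responses in B cells, and is less certain for IL-4 or other primary cells. To check, run isoform-specific RT-qPCR on the same RNA and see whether poor responders have a higher ratio of truncated to full-length transcript.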